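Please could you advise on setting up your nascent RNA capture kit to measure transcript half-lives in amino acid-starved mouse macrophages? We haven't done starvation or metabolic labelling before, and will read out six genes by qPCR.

Assuming yours is the ethynyl uridine (EU) kit, I'd use a pulse-chase, labelling before starvation so uptake is equal.

1. Seed about a million cells per well, with three biological replicates and a no-EU control.
2. Label with 0.2 mM EU for 2 to 4 hours.
3. Wash twice, then add amino acid-free or matched complete medium, both with dialysed serum and 5 mM uridine.
4. Harvest at 0, 0.5, 1, 2, 4 and 8 hours.
5. Biotinylate and capture equal RNA inputs with an EU-labelled spike-in, then reverse transcribe on the beads.
6. Normalise to the spike-in and fit exponential decay (half-life is 0.693/k).

Pilot viability and Chop induction first. For decay after adaptation, starve before labelling. Actinomycin D (5 µg/mL) is a fallback for short-lived transcripts, though it blocks starvation-induced transcription.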